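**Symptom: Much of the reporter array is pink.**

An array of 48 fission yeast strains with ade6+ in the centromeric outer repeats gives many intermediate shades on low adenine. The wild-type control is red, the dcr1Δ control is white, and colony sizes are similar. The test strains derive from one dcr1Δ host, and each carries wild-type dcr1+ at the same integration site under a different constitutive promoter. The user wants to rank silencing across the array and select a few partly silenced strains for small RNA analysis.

The only intended difference among these strains is how much Dicer they make. Dicer is required for normal pericentromeric silencing, so intermediate shades are the expected sign of incomplete rescue.

A large pink class deserves suspicion in a library of many different deletions. There it is poorly enriched for silencing genes, perhaps because other cellular defects change pigmentation, and the shortlist should come from growth on adenine-free medium. This array has one host and one varying silencing factor, so that source of misleading pinks is absent. Go ahead and rank by colour.

**Action**

1. Confirm that the red and white controls are distinct on every plate you intend to score. If they are, the medium and incubation time are suitable, and the existing plates can be used.
2. Photograph colonies of the same age with fixed lighting and exposure. Pigment builds up over time, so images taken on different days can distort the order.
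3. Place each strain on a scale from red through dark and light pink to white, using the controls on its own plate. Read redder colonies as more fully rescued.
4. Compare replicates, and repin any strains that disagree at new positions. This separates a strain's phenotype from an edge effect or an uneven inoculum.
5. Select several consistently pink strains that span the range, and streak them for single colonies. A pinned patch can look pink either because its cells behave similarly or because it mixes red and white lineages, and the difference matters when interpreting bulk RNA.
6. Verify the integration in each selected strain by PCR, so that its phenotype can be attributed to the intended construct.
7. Measure dcr1 and native centromeric transcripts by RT-qPCR when preparing the small RNA samples, and include both controls. These measurements connect the colour ranking to Dicer expression and to silencing of the native repeats.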